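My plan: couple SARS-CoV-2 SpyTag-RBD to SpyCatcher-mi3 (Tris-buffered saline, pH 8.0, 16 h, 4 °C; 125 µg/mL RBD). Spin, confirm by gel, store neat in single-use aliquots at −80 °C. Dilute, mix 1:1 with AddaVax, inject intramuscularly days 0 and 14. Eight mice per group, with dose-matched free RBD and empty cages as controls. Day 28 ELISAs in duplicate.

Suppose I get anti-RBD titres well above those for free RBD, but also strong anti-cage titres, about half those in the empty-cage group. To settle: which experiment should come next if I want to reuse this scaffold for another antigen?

Next, test whether existing anti-cage immunity changes the response to a second antigen on the same scaffold. Give eight mice per group RBD-mi3, empty cages or buffer, all with AddaVax, on days 0 and 14. Around day 42, measure anti-cage titres, then give every group two doses of an unrelated antigen on mi3, two weeks apart. Compare titres against the new antigen two weeks after each dose.

Strong anti-cage titres alone do not predict the outcome. Those antibodies could clear or mask particles, and scaffold-specific memory B cells could compete, but primed helper T cells could improve the response. The twofold reduction with RBD attached may reflect partial shielding, and it still leaves substantial immunity.

Could thawing in plain buffer have damaged the particles? That would tend to reduce their advantage, yet they clearly beat free RBD, and all groups in the next experiment will share one batch, thawed once. Storage can stay as planned.

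If pre-immunised mice match or exceed the buffer group, reuse is supported. If they fall well short, switch or shield the scaffold.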